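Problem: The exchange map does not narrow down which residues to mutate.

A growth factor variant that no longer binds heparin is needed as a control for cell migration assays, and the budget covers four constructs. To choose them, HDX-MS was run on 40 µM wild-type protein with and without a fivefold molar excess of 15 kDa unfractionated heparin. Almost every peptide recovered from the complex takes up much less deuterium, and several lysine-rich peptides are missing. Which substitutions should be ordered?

Likely cause: A long chain can hold several proteins through promiscuous electrostatic contacts and may promote aggregation. Protection then extends beyond the binding site, and peptides disappear, possibly including those you most need. Occupancy calculations predict neither effect. Ranking these differences could waste all four constructs.

Remedy: Remap with the protein in excess before ordering anything.

1. Prepare five proteins per chain as the main condition, plus a 2:1 sample and a heparin-free control. Heparin in mg/mL equals protein in µM × chain mass in kDa / (1000 × ratio). Here, that gives 0.12 mg/mL at 5:1 and 0.30 mg/mL at 2:1.
2. Verify binding in the labeling buffer, for instance by a size-exclusion shift, since salt weakens it.
3. Pilot all three samples with deuterium, including an exposure of 30 seconds or less. Protection with scarce heparin may be brief, and an undeuterated digest cannot expose global protection.
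4. Compare coverage, uptake and isotope envelopes with the control. Examine bimodal envelopes before averaging, as they may represent aggregates, tightly bound protein, or free and bound protein together.
5. Adopt the smallest amount of heparin that gives repeatable, localized protection with good coverage. Go lower if protection remains global or peptides are still missing. Go up gradually if there is no difference.
6. Shortlist regions that respond at the lowest dose and strengthen at the next. Those appearing only at higher doses may be indirect. Unchanged regions remain possible contacts because binding may be incomplete.
7. Place the shortlist on the electrostatic surface and mutate exposed basic residues in protected positive patches. Protected neutral or disordered segments may instead reflect folding or protein association. Test each variant for folding and heparin binding.

Limits: The 5:1 starting ratio rests on thin evidence, and findings differ among laboratories. Physiological salt or weak binding may call for more heparin, so replicate the pilot on your own protein.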